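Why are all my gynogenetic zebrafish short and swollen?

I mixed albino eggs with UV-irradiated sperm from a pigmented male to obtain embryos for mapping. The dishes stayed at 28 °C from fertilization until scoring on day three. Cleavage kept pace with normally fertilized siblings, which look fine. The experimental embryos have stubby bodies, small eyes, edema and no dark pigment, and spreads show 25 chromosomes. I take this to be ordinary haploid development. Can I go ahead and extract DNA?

Yes, your reading is right, and you can extract now.

Poor morphology needs another explanation when gynogenetic embryos have been heated to double their genomes. In that procedure, a pulse during pronuclear convergence or early mitosis can leave embryos successfully doubled yet badly damaged. One would then aim for the short pause after fusion, around 18 minutes at 28 °C.

Your dishes remained at 28 °C throughout, so there was no heat injury and there is no pulse to reschedule. Cleavage on the normal timetable and 25 chromosomes both fit haploidy. Short bodies, small eyes and edema are the familiar haploid syndrome. The missing dark pigment supports exclusion of the father's genome, and the healthy siblings argue against bad eggs or water.

Collect embryos individually before they deteriorate, since haploids live only a few days. Prepare DNA as usual and genotype markers for which the mother is heterozygous. Each embryo should carry just one of her alleles at each locus. Exclude any with two alleles or a father-specific allele, and proceed with your map.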